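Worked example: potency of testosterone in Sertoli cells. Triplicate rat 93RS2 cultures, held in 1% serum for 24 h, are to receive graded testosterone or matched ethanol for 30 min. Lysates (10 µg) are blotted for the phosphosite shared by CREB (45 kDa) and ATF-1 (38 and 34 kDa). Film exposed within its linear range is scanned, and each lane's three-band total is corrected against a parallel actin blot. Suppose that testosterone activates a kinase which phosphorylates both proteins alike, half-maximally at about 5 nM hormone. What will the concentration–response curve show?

Start with the hormone, which can bind serum proteins, stick to plastic or be metabolised before it reaches its receptor. You would have to lose half of it to double the apparent EC50. In 1% serum, albumin is only a few micromolar and binds testosterone weakly, holding roughly a tenth to a fifth of it. With a large volume of medium over a monolayer and only 30 minutes of exposure, other losses should also be small.

The kinase then puts phosphate on CREB and ATF-1 while phosphatases remove it, and lysis captures that balance. Both proteins are nuclear, so some could remain in a pellet or lose phosphate during handling, but ordinary whole-cell lysis with phosphatase inhibitors preserves them. Any constant fraction lost in extraction or transfer lowers the signal without moving its midpoint. The film is within its linear range, and actin will not change appreciably in half an hour, so the parallel blot corrects for lysate concentration, though not for lane-specific transfer.

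The last step adds three bands together, which could blur two different responses into an EC50 belonging to neither protein. That would require their midpoints to differ severalfold, whereas here one kinase phosphorylates both alike. Each band is then its own baseline plus its own amplitude multiplied by the same function of dose. Adding them changes the baseline and amplitude but preserves the midpoint, even if one band is much darker or transfers better.

You should therefore see a rising, saturating curve, sigmoidal against log concentration, with an EC50 of about 5 nM. It will start at the ethanol baseline and, for a simple one-site response, reach roughly 10% of the full increase at 0.5 nM and 90% at 50 nM. The pooled curve will fairly represent both CREB and ATF-1.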